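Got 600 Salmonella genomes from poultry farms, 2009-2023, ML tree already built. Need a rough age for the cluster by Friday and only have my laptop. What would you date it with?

I'd use TreeTime if you can root the tree on an outgroup, and LSD2 if you can't. Both take your existing tree and sampling dates and should finish in minutes to an hour, whereas BEAST is unlikely to converge on 600 genomes by Friday.

First check that the cluster is one lineage and that recombination has been masked. If it hasn't, run Gubbins on that cluster alone. Root on a close outgroup if you have one, prune it, and plot root-to-tip distance against date in TempEst, looking for a positive slope and checking outliers. Then run:

treetime --tree tree.nwk --dates dates.csv --sequence-length L --keep-root --covariation --confidence

L is the core genome length, provided branch lengths are per genome site. If the tree came from SNPs alone, first multiply them by the number of SNP sites divided by L. Gubbins branch lengths are SNP counts, so just divide those by L.

With no outgroup, run LSD2 with -r a to estimate the root and dates together. TreeTime would choose the root by root-to-tip regression, which can misplace it even when the plot looks good.

Expect roughly 1 to 5 × 10^-7 substitutions per site per year, depending on serovar. If the temporal signal is weak, give TreeTime a published rate with --clock-rate and its uncertainty with --clock-std-dev, and say that the age depends on it.

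Running both on the same root makes a quick cross-check, and BactDating is better if you have Gubbins output and can leave it overnight. Report the interval, and remember that the common ancestor may predate arrival on the farms.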